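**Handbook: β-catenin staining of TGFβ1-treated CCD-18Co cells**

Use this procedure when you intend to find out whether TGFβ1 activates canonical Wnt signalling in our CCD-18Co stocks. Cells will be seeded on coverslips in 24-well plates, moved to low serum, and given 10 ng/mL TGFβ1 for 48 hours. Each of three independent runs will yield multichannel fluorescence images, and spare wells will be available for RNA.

Expect this treatment to increase β-catenin in both the nucleus and the cytoplasm without activating canonical transcription. Scoring only the nuclei would then produce a false call. Because results vary from lab to lab, these steps include a check on our own stocks.

1. **Plate vehicle, TGFβ1 and CHIR-99021 (5 µM) wells in the same serum.** CHIR-99021 shows that a transcriptional response can be detected, and matched serum keeps the comparison fair.

2. **Include APC knockdown and non-targeting siRNA for 48 hours.** The knockdown shows that your imaging can detect a shift towards the nucleus.

3. **Fix coverslips and harvest RNA at 6 and 48 hours.** The late sample alone could miss short-lived activation.

4. **Stain for β-catenin, with DAPI and a whole-cell dye.** The last two define the nucleus and the cell, and subtracting one area from the other gives the cytoplasm.

5. **Image secondary-only coverslips with the same settings.** These give each compartment's background, which would otherwise distort the division.

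6. **Calculate the nuclear:cytoplasmic ratio for every cell.** Use (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). This is the key imaging step, because it removes a proportional increase in both compartments. Expect APC knockdown to raise it and TGFβ1 to lower it slightly, although both brighten nuclei.

7. **Measure AXIN2 mRNA.** An activation claim needs evidence of transcription. Do not substitute LEF1, TCF7 or "active" β-catenin, because TGFβ1 increases them without activation.

8. **Compare each treatment with vehicle from the same run.** Pairing allows for staining differences between runs. Record both intensities with the ratio, so readers can see what moved.

9. **Make the call.** If either positive control fails, troubleshoot before recording a negative. If TGFβ1 increases AXIN2, record likely activation at any ratio and confirm by TOP/FOP. If the controls pass and nuclei brighten with no increase in ratio or AXIN2, record "accumulation without detectable canonical activation".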